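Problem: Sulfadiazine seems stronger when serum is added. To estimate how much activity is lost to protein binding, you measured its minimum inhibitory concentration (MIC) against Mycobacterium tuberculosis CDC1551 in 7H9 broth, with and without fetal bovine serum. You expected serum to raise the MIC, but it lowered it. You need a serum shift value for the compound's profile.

Most people would remake the drug stock and repeat the plates, but that leaves a likely cause in place. Serum supplies vitamin B12, which 7H9 lacks. CDC1551 has a defective MetH methionine synthase, and B12 represses its backup, MetE. With neither working, folate is thought to become stuck as methylfolate, making sulfonamides much more potent. This can mask any loss to protein binding.

Run CDC1551 and MetH-intact H37Rv in serum-free broth three ways: plain, with 1 µM cyanocobalamin (B12), and with B12 plus 1 mM L-methionine. Shield the vitamin from light and increase it until the MIC levels off. Read a series only if its drug-free wells grow, since B12 alone can starve CDC1551 of methionine.

Divide the plain MIC by the B12 MIC. A large ratio confined to CDC1551 implicates the vitamin, and sensitization that survives methionine argues against simple starvation. Then remeasure the serum shift in H37Rv, with the same B12 supplement in both arms. Do not report the original shift as protein binding.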